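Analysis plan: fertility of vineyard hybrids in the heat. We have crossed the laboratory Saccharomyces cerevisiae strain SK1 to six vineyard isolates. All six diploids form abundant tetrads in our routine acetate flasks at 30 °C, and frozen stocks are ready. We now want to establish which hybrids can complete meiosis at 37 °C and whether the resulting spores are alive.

The primary comparison will use sporulation plates at both 30 °C and 37 °C. Near its upper temperature limit, a strain can sporulate well on agar yet barely at all in shaken acetate, so flasks alone could misclassify fertile hybrids as sterile.

Three colonies per hybrid will each be grown overnight in 5 mL YPD at 30 °C, pelleted and resuspended in 450 µL sterile water. We will spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar) and incubate for ten days.

Efficiency will be calculated as asci divided by the sum of asci and unsporulated cells, from two counts of at least 200 cells. Four-spored asci will be reported separately. Viability will come from about 24 dissected tetrads per condition and will apply only to complete asci.

Because plates do not rescue every background, each hybrid will also have a small liquid pilot, judged by tetrad yield. Any failure will be reported together with the culture method used.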